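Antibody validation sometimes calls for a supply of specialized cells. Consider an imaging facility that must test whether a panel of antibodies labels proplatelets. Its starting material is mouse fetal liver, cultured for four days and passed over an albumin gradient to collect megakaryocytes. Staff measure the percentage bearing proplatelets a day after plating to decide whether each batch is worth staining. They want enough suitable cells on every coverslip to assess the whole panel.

Each proplatelet-bearing cell is the product of two successive processes. It first becomes polyploid through endomitosis and then extends processes, almost invariably during G1. Serum supports the first stage, but carrying it into the second reduces yield, apparently because its removal would have held mature cells in G1.

Accordingly, grow the cells in DMEM containing 10% serum and 50 ng/mL thrombopoietin. As soon as they leave the gradient, wash them gently free of serum and plate them in warm, serum-free DMEM for 24 hours. The same change benefits marrow-derived cells, even without the hirudin they normally require.

Express yield as the number of cells with beaded, tubulin-rich extensions per hundred megakaryocytes. Experience differs among laboratories, so first test both media on at least three independent batches at equal thrombopoietin concentrations. Include viability and absolute counts to exclude an apparent gain from cell loss.

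Starved cells develop a larger number of smaller tips. Staining patterns that depend on morphology should therefore also be examined on coverslips kept in serum.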